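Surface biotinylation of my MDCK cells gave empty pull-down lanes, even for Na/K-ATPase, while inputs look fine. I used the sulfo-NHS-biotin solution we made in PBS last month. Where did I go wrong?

The month-old solution is almost certainly the problem. The NHS ester hydrolyzes within hours in PBS, even faster as the pH rises, so nothing was labeled. For the repeat:

1. Warm the powder to room temperature before opening, and dissolve it at 0.5 mg/mL immediately before use. Use a new vial if yours may have got damp.
2. Wash the cells three times in ice-cold PBS with 0.1 mM calcium chloride and 1 mM magnesium chloride. Keep Tris, glycine and medium out, as amines consume the reagent.
3. Label in that buffer for 30 minutes on ice. Na/K-ATPase is basolateral in MDCK cells, so even fresh reagent will barely reach it from above a tight monolayer. Grow them on filters and label from below, or use subconfluent cells if polarity doesn't matter.
4. Quench twice for five minutes with cold 100 mM glycine in the same buffer, then lyse.
5. Rotate about 500 µg of lysate with 50 µL of streptavidin slurry for two hours at 4 °C, and wash.
6. Elute in sample buffer. With cleavable SS-biotin, use 50 to 100 mM DTT for 30 minutes at 37 °C. Noncleavable biotin needs heat and excess free biotin, but boiling can aggregate Na/K-ATPase.

Blot some input and flow-through with streptavidin-HRP, using BSA to block and nonreducing conditions for SS-biotin. A broad input smear confirms labeling, while an undiminished smear in the flow-through points to the beads.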